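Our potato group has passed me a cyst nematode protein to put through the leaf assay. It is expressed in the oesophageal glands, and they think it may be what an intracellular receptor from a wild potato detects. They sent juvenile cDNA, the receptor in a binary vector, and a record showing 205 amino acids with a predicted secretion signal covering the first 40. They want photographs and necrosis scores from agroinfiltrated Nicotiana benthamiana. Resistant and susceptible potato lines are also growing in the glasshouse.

A necrosis score comes at the end of a chain of events. Agrobacterium delivers my construct, the plant makes the protein I encoded, and enough of it must reach the receptor in a recognisable form. A green patch can mean a break anywhere in that chain. Leaving a signal peptide attached may route the protein away from the receptor. Removing too much may destabilise it or take away residues required for recognition, and a difference of four residues can be enough.

Here the proposed cut is at 40, well past the roughly 30 residues at which I start doubting a prediction. I will therefore let several lengths compete in the leaf.

1. I will recover the entire spliced coding region from the cDNA and verify it from start codon to stop codon.

2. I will run both SignalP and PrediSi and note every proposed boundary.

3. I will keep one construct intact and make others missing 20, 25, 30, 35 and 40 residues, plus any alternative predicted cut. For k residues removed, the PCR product runs from nucleotide 3k + 1 through the native stop, behind an added start codon. Removing 25 thus means starting at nucleotide 76. The intact construct and that deletion have priority if cloning is slow.

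4. I will use an identical vector throughout, pair each construct with either receptor or empty vector, and include a known responding combination in every repeat.

5. I will count consistent receptor-dependent necrosis at any length as evidence of recognition. If the intact protein responds more strongly than the shortest, overtrimming is my first suspect.

6. I will take negatives into the two potato lines, where a faint response might show.

I am borrowing this reasoning from a small amount of work on fungi, so only my own comparison can show whether it matters for this nematode. My report will name the active constructs without claiming a natural cleavage site.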